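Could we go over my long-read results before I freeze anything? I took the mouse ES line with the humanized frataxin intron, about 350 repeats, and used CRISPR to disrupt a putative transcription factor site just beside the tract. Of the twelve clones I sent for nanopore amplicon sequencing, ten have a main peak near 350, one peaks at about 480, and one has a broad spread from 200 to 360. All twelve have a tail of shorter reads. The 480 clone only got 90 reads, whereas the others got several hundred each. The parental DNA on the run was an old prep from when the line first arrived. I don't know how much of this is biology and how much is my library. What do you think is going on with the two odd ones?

The 480 clone is probably a real expansion, and the broad one is probably a mixture of contracted alleles. A double-strand break beside this repeat leaves most tracts unchanged but occasionally adds a hundred or more copies, so the 480 fits if you used wild-type Cas9. That effect varies between labs, so check it against your unedited cells. PCR and nanopore loading favour short molecules, which explains the tail in all twelve and probably the low read count too. Ninety reads is enough to locate a clear peak, and artefacts rarely produce a longer one.

The 200 to 360 spread is less typical of a cut here. It may have arisen as the colony grew, although poor template or overcycling could mimic it. What you can't yet say is that CRISPR caused either change, because the old parental prep won't show variants that arose in culture since.

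Freeze all twelve now. Then run fresh DNA from both odd clones, two normal ones and the parent at the editing passage through duplicate, low-cycle PCRs and a gel. A band about 400 bp larger supports the expansion, and a Southern blot would settle it. If the spread persists, subclone it or drop it. Small-pool PCR on the parent will show whether such variants were already common.

Check your existing reads for the intended edit and for any insertion masquerading as extra repeats. For the binding site experiment, use correctly edited clones near 350, since length would confound the comparison. Keep the 480 as a useful longer line.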